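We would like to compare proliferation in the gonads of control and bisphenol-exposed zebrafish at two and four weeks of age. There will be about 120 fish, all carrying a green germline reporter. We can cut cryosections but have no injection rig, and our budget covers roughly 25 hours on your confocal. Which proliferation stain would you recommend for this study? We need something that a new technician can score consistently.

I would use an antibody to phospho-histone H3 (Ser10), or pH3. Positive nuclei are bright and easy to call, and there is no labeling step whose uptake could differ with age or treatment. Mitotic figures alone are rare, but amplifying the signal and including prophase nuclei can give plenty of positives in larvae. These may include G2 cells, so treat the percentage as a relative index.

1. Fix trunks in 4% PFA overnight at 4°C, cryoprotect in 30% sucrose and cut serial 12 µm sections. Collect at the same time of day, and record body length, which strongly predicts gonad stage.

2. Stain with rabbit anti-pH3 at about 1:500, chicken anti-GFP at 1:500 (assuming your reporter is GFP) and DAPI. Quench endogenous peroxidase first, and detect pH3 with an HRP secondary and red or far-red tyramide, with intestine as the positive control.

3. Score every section through the gonad at two weeks, taking care not to count cells twice, and evenly spaced sections at four weeks. Record positive and total germ cells, keeping meiotic cells and oocytes separate. Bisphenols can shift sexual differentiation, so note whether each gonad looks ovarian or testicular.

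4. Have the technician work blind from a sheet of example images, counting clear staining throughout the nucleus as well as on condensed chromosomes, and have someone rescore a tenth of the fish. Analyze counts per fish, accounting for tank, with at least three tanks per treatment.

Your budget allows only about 12 minutes of confocal time per fish, so count on a widefield fluorescence microscope if you can and save the confocal for ambiguous cells and figures. Mixing coded groups on each slide also reduces batch effects.

Pilot about six fish per age first, setting the tyramide time against a no-primary control and then holding it constant. If most have no positive germ cells, you could try an EdU bath, starting at 400 µM for four to six hours. It is also easy to score, but at about 8 to 13 days it can miss dividing germ cells while the soma labels well. This varies between labs, so confirm that control germ cells themselves label at both ages. Apply anti-GFP after the click reaction because copper quenches GFP. PCNA is the fallback, although its graded staining is harder for a beginner to score consistently.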